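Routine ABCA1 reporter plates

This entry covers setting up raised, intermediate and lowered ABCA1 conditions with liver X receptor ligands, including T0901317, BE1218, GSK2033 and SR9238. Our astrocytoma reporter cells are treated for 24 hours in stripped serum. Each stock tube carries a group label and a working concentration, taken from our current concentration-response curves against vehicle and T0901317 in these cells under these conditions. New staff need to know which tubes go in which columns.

1. Assign columns by the tube labels. Grouping misleads when it rests on published names or scaffolds, because related "inverse agonists" can move ABCA1 in opposite directions. Our labels already record the direction measured in this assay, so no reclassification is needed.
2. Dose at the listed concentration in the usual medium, because each assignment applies to those conditions.
3. Include vehicle and T0901317 wells with matched DMSO, so that every plate has a baseline and an upper reference.
4. Read at 24 hours and compare the groups as labelled.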